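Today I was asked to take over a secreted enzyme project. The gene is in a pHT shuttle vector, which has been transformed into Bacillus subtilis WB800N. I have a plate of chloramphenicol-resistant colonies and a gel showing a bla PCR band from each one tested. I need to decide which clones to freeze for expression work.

What would the host alone give? That same band. WB800N, like WB800, carries a chromosomal pBR322 derivative containing bla, the ColE1 origin, part of tetA and cat, here disrupted by neo. My vector could also recombine there, giving resistance without free plasmid.

I therefore need to see the plasmid itself. I'll miniprep lysozyme-treated candidates and untransformed host, then run uncut and digested DNA beside the original construct. I'll freeze only clones showing free plasmid and every expected fragment, both absent from the host. If I start again, I'll use remnant-free KO7.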